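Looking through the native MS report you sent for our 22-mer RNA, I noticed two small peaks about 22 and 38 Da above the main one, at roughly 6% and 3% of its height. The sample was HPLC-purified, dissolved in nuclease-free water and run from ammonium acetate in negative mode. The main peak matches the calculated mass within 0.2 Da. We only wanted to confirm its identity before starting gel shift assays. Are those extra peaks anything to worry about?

No, those are ordinary sodium and potassium adducts, and you can go ahead with your gel shifts. Replacing one proton with sodium adds 22 Da, and replacing one with potassium adds 38 Da. The RNA backbone picks up traces of both from reagents and containers, even after HPLC purification, and levels of 6% and 3% indicate a well-desalted sample.

The main peak matching within 0.2 Da is the confirmation you wanted. Intact mass supports the expected composition, although it does not read the order of the bases, and it is the standard identity check for a synthetic oligo. There is no need to repurify or rerun it, since your binding buffer will contain far more salt than these traces.

Measure the stock concentration by A260 and freeze it in small aliquots, ideally at −80 °C, so that one accidental RNase contamination cannot cost you the batch.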